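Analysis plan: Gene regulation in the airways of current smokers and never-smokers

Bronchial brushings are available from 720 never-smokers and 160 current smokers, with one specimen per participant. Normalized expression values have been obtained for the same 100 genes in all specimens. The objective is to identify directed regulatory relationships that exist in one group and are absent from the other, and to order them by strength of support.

Rationale. A direct comparison of two fitted graphs would confuse biology with the greater detection power among never-smokers. Equalizing the groups throughout would suppress true never-smoker edges, usually the costlier error. Each direction therefore has its own resampling scheme.

Edges specific to never-smokers. We will fit graphs to bootstrap samples of 720 never-smokers and of 160 smokers. The score will be the never-smoker inclusion fraction minus the smoker inclusion fraction.

Edges specific to smokers. We will additionally fit repeated subsets of 160 never-smokers, drawn without replacement, and subtract their inclusion fraction from the smoker bootstrap fraction. This tends to shrink the subtracted term while retaining all power in smokers, so equal or higher AUROC is expected.

Calibration. Simulated network pairs of these sizes will determine the algorithm and F1-maximizing thresholds. We will examine AUROC and precision-recall area by direction, with and without orientation.

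Limitations. Support comes mainly from sparse linear Gaussian networks, so our simulations will include realistic expression distributions. Scores are heuristic, and their behavior under hidden confounding is unknown.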